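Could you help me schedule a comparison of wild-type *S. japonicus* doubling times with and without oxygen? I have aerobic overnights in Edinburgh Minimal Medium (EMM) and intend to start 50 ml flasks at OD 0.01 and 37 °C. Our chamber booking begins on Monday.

Begin with a pilot. Roughly aerobic rates are achievable in EMM at 37 °C without sterol supplements, yet outcomes vary between labs for unexplained reasons. Direct inoculation could fool you because cells carry over lipids made in air.

Preculture anaerobically in oxygen-purged EMM until exponential growth ends, then reinoculate and measure. Treat yeast extract with supplements (YES) likewise, and run both aerobically too. Doubling time is ln(2) divided by the exponential slope of ln(OD) against time. Should anaerobic EMM alone fail, switch to YES or buffered, supplemented yeast nitrogen base.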